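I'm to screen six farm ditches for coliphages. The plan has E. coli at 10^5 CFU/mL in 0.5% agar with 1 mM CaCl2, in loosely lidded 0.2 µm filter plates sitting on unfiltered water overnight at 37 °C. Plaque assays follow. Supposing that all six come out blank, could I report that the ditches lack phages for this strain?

The obvious fear is that ditch bacteria will overrun my host, but the 0.2 µm membrane is there to hold them back.

What bothers me is that nothing holds the water in. A little liquid with an air gap above and pores below can dwindle even while touching a reservoir. These wells do so under a loose lid, probably through evaporation, drainage or both, and soft agar can then give no phage at all. Broth merely gives less, but I have only agar. Six blanks might describe my cover and say nothing about the ditches, so I couldn't report them.

I'll close every well with adhesive PCR film, pressed onto each rim without loading the membranes, and incubate in a lidded, Parafilm-wrapped tray. Phages need no wicking to get in, and enrichment works without vents. First I'll try a reservoir spiked with a known coliphage at 10^6 PFU/mL. Host-free wells should roughly match it, and host wells should far exceed it. I'll record a ditch as "none detected" only if that works and its own wells have stayed full.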